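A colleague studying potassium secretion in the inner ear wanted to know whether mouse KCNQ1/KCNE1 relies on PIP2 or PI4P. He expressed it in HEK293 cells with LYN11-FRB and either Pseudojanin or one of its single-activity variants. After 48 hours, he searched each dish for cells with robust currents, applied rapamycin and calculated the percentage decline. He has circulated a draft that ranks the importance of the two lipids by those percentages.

The ranking cannot yet be accepted, because the groups may have started from very different states. These enzymes do not need rapamycin to be active. With the anchor present, full Pseudojanin can take away nearly all KCNQ1/KCNE1 current before induction, and the 5-phosphatase-only form can take about half. The most effective construct could therefore show the least impressive decline. Searching for robust currents makes matters worse by passing over the cells in which it worked best.

Some laboratories use recruitment successfully with KCNQ channels, so he should establish the size of this effect in his own cultures, as follows.

1. Add the crucial missing group, dead Pseudojanin plus anchor. Repeat the existing groups alongside it, together with channel-only cells and cells given Pseudojanin without anchor.
2. Pick 10–25 cells per group on fluorescence, retaining good recordings even when the trace is almost flat.
3. Record all groups two minutes after break-in, before any rapamycin exposure.
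4. Convert end-of-pulse and peak tail currents to densities by dividing by capacitance. For every voltage, compute basal inhibition as 1 − (mean test density / mean dead-control density).
5. Check the dead and anchor-free groups against channel-only cells. Compare Pseudojanin with and without anchor to estimate the anchor's share. Suppression by the 5-phosphatase variant but not the 4-phosphatase variant would point to PIP2.
6. Where starting densities agree, test rapamycin ratios against dead controls followed for the same time. Where they are depressed, report the deficit and restrict the percentages to the current that was left.
7. If acute depletion is still needed, try a voltage-sensitive phosphatase, or shorten Pseudojanin expression and measure the baseline again.

He should also measure surface and total channel protein, with an export blocker as a positive control, to tell silent channels from absent ones. A membrane-localised Tubby reporter would not clear the baseline, since it can stay put while current is suppressed.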